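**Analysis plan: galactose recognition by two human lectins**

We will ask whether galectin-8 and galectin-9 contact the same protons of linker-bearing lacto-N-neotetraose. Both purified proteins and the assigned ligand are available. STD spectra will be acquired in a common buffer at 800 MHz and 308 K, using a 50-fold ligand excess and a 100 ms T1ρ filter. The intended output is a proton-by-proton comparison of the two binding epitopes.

An STD value is a difference between two spectra, so it is meaningful only when the proton's signal can be seen. Percentage maps fail when a protein selectively broadens part of the ligand into the noise, as galectin-4 does to the internal galactose of this tetrasaccharide. The missing STD is then easily mistaken for missing contact.

Our comparison includes only galectin-8 and galectin-9. With this ligand, ratio and set of acquisition conditions, both give usable percentage maps, and the internal galactose gives some of their strongest STD. The standard analysis therefore applies.

For each resolved proton, we will subtract the on-resonance intensity from the off-resonance intensity and divide by the off-resonance intensity. Within each protein's data, we will set the largest value to 100% and express the others relative to it. Saturation time and processing will be the same for both samples. Higher percentages will be read as closer contact and lower ones as less contact. We will plot the two maps side by side and compare their patterns directly.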